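A squirt of buffer can be enough to activate a sensitised sensory neuron. If calcium signals from that supposed blank are used to set the response threshold, the threshold climbs, and cells that respond to the test drug go uncounted. The sensitisation may be missed entirely.

In yeast survival assays, D-serine serves as the inactive mirror image of L-serine. At high doses it also lengthens life, less strongly and by an unknown route, so subtracting it removes part of the real benefit. Each reference already contains some of the effect being sought.

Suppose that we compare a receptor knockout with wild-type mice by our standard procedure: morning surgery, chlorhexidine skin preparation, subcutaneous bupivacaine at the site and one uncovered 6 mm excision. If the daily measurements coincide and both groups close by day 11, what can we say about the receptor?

This reference also undergoes a treatment whose contribution is never measured, and any resemblance it creates between groups will be read as biological equivalence. The injection corresponds to the buffer or D-serine, and the knockout's delay is what could be lost. Unlike a misplaced threshold, however, altered healing cannot be repaired by reanalysis.

Bupivacaine can slow the first days of closure and eliminate a true genotype gap, even when all mice receive it and close on the usual day. Experience varies among laboratories, so test this before calling the receptor dispensable.

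1. Report no difference detected under local bupivacaine, with masking possible and the receptor's contribution unresolved.
2. Repeat with both genotypes randomised concurrently to drug or saline, giving all arms alternative analgesia agreed with veterinary staff.
3. Calculate each mouse's area under the normalised closure curve for days 0–5.
4. Estimate the genotype-by-treatment interaction and its confidence interval. Read slower wild types together with a reduced gap as masking.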